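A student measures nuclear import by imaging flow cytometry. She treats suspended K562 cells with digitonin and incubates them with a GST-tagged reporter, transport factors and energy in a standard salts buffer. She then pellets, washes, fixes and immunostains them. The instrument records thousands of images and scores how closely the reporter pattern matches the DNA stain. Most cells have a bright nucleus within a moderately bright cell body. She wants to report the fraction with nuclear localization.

**1. Why could that fraction come out too low?**

Reporter can adhere to what remains of the cytoplasm and stay there through the washes. The image then resembles the DNA pattern less closely, even where import worked well. Collecting more events cannot remove this bias.

**2. What should she change in the tubes?**

She should repeat the import incubation with 0.01% Triton X-100 present. Avoiding all detergent seems safer, but nuclei can keep their barrier and concentrate cargo at this dose. BSA at 1% is a slightly less effective alternative, and a tenth of that cannot be assumed to work.

**3. How can she tell whether this suits suspended cells?**

Support for the additive is narrow and qualitative, so she should run unblocked, BSA and Triton samples at identical settings. After the complete incubation, she should stain for intranuclear PARP without further permeabilization. Acceptable nuclei stay dark, while a control opened with 0.25% Triton stains. She should also check exclusion of a reporter-sized dextran, then use the passing condition with the dimmest cytoplasm.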